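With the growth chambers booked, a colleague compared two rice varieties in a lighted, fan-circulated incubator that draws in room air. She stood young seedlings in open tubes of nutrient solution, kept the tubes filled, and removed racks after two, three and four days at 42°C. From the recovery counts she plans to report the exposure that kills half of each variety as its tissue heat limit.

Those values could describe how quickly the shoots dry while being labeled as limits of heat resistance. Room air warmed to 42°C becomes very dry, and leaves can lose water fatally fast even above a full tube.

She should repeat the series with both varieties in matching ventilated enclosures, one held near 65% relative humidity and one humidified almost to saturation. Probes should record humidity at shoot height and the temperatures of leaves and solution, since enclosures can trap heat. Humid air will probably extend survival, because the water saved can outweigh the cooling lost. The evidence across varieties is thin, so she should also check whether leaves in the drier enclosure lose more water over at least 36 hours.

After about ten days of recovery, she can compare the varieties at exposures that leave some plants alive and some dead. If they converge in humid air, water retention explains part of their difference. If they remain apart, another defense is probably involved. Every reported lethal exposure should carry its humidity.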